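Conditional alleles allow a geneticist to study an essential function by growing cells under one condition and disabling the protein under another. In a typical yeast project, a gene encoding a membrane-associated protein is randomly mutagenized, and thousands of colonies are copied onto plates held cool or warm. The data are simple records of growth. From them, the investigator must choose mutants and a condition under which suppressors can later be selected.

Screen at 35°C as well as 37°C, and retain mutants that fail at either. The customary practice of testing 37°C and then going hotter assumes that function declines steadily with temperature. Cells, however, adapt to heat. Without BOI2, several full-length boi1 mutants cannot grow at 35°C but manage well at 37°C. A rise in PI(4,5)P2 may compensate for their weakened pleckstrin homology (PH) domain. Partial rescue by the lipid kinase Mss4 supports this idea without establishing it.

1. Build the mutant library on a centromeric plasmid. Use a host deleted for the gene and any redundant paralog, and evict its covering URA3 plasmid on 5-FOA at 26°C. Conditional BOI1 alleles have come from this route and not from integration, possibly owing to slightly higher expression.
2. Verify shelf temperatures, make replicas at 26°C, 35°C, 37°C and preferably 33°C, and read them after two days.
3. Collect all colonies that grow at 26°C and fail at a higher temperature, regardless of recovery further up. For BOI1, the 35°C plate is decisive. Expect to examine thousands of colonies per allele.
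4. Compare serial dilutions of mutant and parent over the full range to define each restrictive temperature.
5. Show that the wild-type gene restores growth, then sequence and reconstruct the mutations on the same plasmid type. Where hits cluster at a few codons, randomizing those may provide more alleles.
6. Profile every altered construct again. A substitution tolerated at 37°C in a whole protein may fail there in an isolated domain.
7. Select suppressors at the established temperature beside an empty-vector control, since an overheated plate can produce false rescue. For BOI1, high-copy CDC42 or CDC24 may serve as a positive control.

Recovery at higher temperature is documented for one gene in one strain background, and its frequency elsewhere is unknown. Ordinary 37°C screening works for BOI2, and chromosomal targeting works for BEM1. For a new gene, intermediate plates therefore supplement the standard one.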